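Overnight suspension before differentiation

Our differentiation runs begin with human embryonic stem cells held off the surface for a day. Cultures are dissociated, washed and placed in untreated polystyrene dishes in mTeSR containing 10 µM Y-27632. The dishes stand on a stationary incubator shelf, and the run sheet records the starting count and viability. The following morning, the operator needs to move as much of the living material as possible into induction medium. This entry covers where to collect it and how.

The medium here is mTeSR, which determines where the cells will be. When sparse human ES cells receive continuous Y-27632 in fibroblast-conditioned medium, they can attach to untreated polystyrene and grow separately, so collecting only the liquid would miss them. That attachment probably needs factors supplied by the fibroblasts. In mTeSR, cells fail to attach to this plastic even with the inhibitor present. Collect the suspension in the ordinary way.

1. Warm the induction medium and label the receiving dishes first. This shortens the time that the cells spend outside the incubator.
2. Rock the culture gently under the microscope. Material resting on the bottom should drift, since it has only settled. Note how much is in clumps and how much is single cells.
3. Tilt the dish and transfer all the liquid to a conical tube with a wide-bore pipette. The wide opening avoids shearing any aggregates.
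4. Rinse once with warm medium and pool the rinse. This recovers material left in the film of liquid. Enzymes and scraping are unnecessary because there is no adherent layer to release.
5. Centrifuge gently, at about 200 × g for 3 minutes. Single cells and very small clumps sink slowly, so a brief spin recovers them better than standing does.
6. Remove the supernatant carefully and wash once in basal medium. Carried-over mTeSR contains growth factors that maintain the undifferentiated state.
7. Resuspend gently in induction medium. Dissociate a small, well-mixed sample and count it with a viability dye, because intact clumps cannot be counted accurately.
8. Distribute the rest at the density specified for the run, and record recovery as live cells collected divided by live cells seeded. If recovery is poor, review starting viability and dissociation time, since cell death is the likely source of loss.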